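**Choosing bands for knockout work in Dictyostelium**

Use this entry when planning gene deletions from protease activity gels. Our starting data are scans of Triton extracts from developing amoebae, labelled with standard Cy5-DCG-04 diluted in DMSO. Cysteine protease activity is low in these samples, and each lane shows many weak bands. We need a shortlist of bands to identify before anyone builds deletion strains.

Relabel before shortlisting. The standard probe is an ethyl ester, and in protease-poor extracts most of its bands can be nonspecific.

1. Just before use, incubate probe for one hour in 10 mM NaOH and 10% DMSO. This yields the free acid, which can label more selectively.
2. Label for one hour with 1 µM probe at pH 5.5 with DTT, so the proteases stay active.
3. Run acid beside ester, because the evidence for improvement is only qualitative.
4. Shortlist only bands blocked by 10 µM E-64 pretreatment, since others are background.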